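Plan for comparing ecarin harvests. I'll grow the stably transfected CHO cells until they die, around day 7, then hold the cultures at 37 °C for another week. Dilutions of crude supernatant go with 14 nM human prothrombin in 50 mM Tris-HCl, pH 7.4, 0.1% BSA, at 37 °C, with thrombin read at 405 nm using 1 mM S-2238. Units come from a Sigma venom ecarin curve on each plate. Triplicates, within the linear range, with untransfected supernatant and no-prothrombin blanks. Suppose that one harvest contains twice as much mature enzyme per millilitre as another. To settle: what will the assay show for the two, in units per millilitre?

I'll follow the ecarin from the cells onward. It is made as a proenzyme, and the week at 37 °C gives it time to mature, while some may be degraded or lost with debris. Those steps affect yield, but the stated twofold difference is already in mature enzyme. Leftover proenzyme would matter only if it activated appreciably on the plate, which is unlikely during minutes in diluted supernatant after a week in culture.

Next, ecarin cuts prothrombin to meizothrombin, without needing added calcium or phospholipid, and that can convert onward to thrombin. Both cleave S-2238 well, so no important share of product becomes invisible, and the venom standard follows the same route. Prothrombin at 14 nM is probably below saturation, but activation remains proportional to ecarin while little is consumed. Depletion would compress the difference, which staying within the linear range guards against. BSA limits losses to plastic, and 1 mM S-2238 is ample.

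Could proteases from dead cells add colour or destroy the product? They would need to rival ecarin's amplified signal after dilution. That seems unlikely, and the untransfected and no-prothrombin blanks would reveal added activity, while interference would show as disagreement between dilutions.

Finally, recombinant and venom ecarin may differ in activity per molecule, but that factor applies to both harvests and cancels in the ratio.

I expect the richer harvest to read about twice as many units per millilitre, after blank subtraction and dilution correction. These will be venom-equivalent activity units, whose absolute values must come from the curve.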